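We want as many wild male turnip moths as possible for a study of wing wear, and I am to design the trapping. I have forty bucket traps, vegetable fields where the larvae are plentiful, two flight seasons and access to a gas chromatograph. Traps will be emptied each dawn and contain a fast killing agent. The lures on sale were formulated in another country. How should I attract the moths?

Moths battering their wings in the buckets would worry most people, but the killing agent should minimise that.

I am more struck by the distance between where the recipes originated and where I will use them. Mating signals can diverge across a species' range, so an imported mixture may draw only a fraction of the available males. I could spend both seasons gathering too few.

I cannot know that for these fields, but spruce beetles give me reason to check. In New Brunswick, MCOL, seudenol and spruce terpenes appear to outcatch the standard frontalin lure about four to elevenfold, probably by matching local production.

So I will analyse the pheromone of local females and copy its proportions, also preparing a version without the classic component. In the first season, I will compare both with a commercial lure in ten randomized blocks, then use the best throughout the second.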